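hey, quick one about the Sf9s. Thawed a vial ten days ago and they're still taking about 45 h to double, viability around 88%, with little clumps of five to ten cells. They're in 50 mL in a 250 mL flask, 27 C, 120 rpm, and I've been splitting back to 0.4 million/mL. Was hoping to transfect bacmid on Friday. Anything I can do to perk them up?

You're probably splitting them too thin while they're still recovering. Spin at 100 × g for five minutes, resuspend at 1 million/mL in fresh medium with about a quarter conditioned medium, and split back to 0.8 to 1 million when they reach 2 to 3 million. Your temperature and volume are fine, and small clumps are normal. Try 130 to 140 rpm, and make sure the cap vents.

Count daily, and transfect Friday if they're around 95% viable and doubling in 24 to 30 hours. Otherwise I'd wait a passage or two, as sluggish cells give poor virus and the bacmid will keep at 4 °C.

If they haven't improved within a week, check for contamination, including mycoplasma, and thaw another vial into a fresh bottle of medium. Swollen cells would suggest stray baculovirus.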